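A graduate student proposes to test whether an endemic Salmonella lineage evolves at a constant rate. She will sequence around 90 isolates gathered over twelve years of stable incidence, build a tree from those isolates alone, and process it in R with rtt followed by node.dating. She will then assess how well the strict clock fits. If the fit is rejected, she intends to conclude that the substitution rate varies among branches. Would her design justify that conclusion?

It would not, because this pipeline can produce a poor fit when the clock is perfectly strict. The rtt function chooses the root by root-to-tip regression. On simulated strict-clock trees from constant-size populations, rtt followed by node.dating fails diagnostics roughly 20-40% of the time, as does TreeTime when it must find the root. The excess comes from misplaced roots. Supplying the true root removes it, whereas supplying the true rate does not. The frequency in real Salmonella data may differ, but she must address rooting before blaming the clock.

She should revise the design as follows.

1. Fit the strict clock with BactDating, treedater or LSD, allowing that package to find the root and estimate the dates. On the same kind of simulated trees, these tools fail at chance level, about 5% or less.

2. Apply both posterior predictive and residual checks, which are available in DiagnoDating. The first asks whether data simulated from the fitted model resemble the observations. The second asks whether the substitutions on each branch are plausible given its estimated duration. Use posterior or pseudo-posterior trees for the residuals, since a point estimate can be falsely rejected.

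3. Run the original pipeline, then repeat node.dating with the same settings and a root fixed from step 1 or from an added outgroup. Apply both checks to each fit.

4. Compare the root positions, diagnostics and key dates. A failed diagnostic does not by itself show that the dates are far off.

5. If only the fit rooted by rtt fails, treat rooting as the likely problem and make no claim of rate variation. If she wants to keep node.dating, the alternative root is the first thing to try.

6. If both fits fail, the root could still be wrong, and the clock is one of several other candidates. She should examine recombination, population structure and temporal signal alongside a relaxed clock before claiming that rates vary.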